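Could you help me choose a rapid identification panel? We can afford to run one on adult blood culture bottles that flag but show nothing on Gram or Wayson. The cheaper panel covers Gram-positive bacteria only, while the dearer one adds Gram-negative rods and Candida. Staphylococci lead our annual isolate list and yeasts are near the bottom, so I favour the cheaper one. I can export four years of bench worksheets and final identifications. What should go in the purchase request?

Your panel will only receive bottles in which two stains found nothing. Staphylococci seldom get that far, whereas yeasts, mostly Candida albicans, may make up half of what grows. Evidence for that figure is narrow, so check your worksheets before buying.

For every organism group, find the fraction missed on the original Gram reading, then the fraction of those also missed on Wayson. Multiply both by the group's prevalence, and rescale the products to total one. Score each panel's coverage against that distribution. If yeasts lead, request the panel covering Candida.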